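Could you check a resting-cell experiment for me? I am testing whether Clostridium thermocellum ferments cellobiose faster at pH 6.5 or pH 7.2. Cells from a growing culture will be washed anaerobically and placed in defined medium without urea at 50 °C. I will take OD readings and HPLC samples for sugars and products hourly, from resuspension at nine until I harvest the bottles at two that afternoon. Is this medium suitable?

Your assay lasts only five hours, so leaving out urea is reasonable. Nitrogen omission becomes a problem in runs longer than about a day, when fermentation stalls with sugar remaining and sulfur limitation is the better way to stop growth. You will finish well before then.

Go ahead as planned, checking that OD stays level while products rise. For each interval, subtract half the moles of glucose released from the moles of cellobiose consumed, then divide by biomass and elapsed time. Compare the two pH values over matching intervals.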